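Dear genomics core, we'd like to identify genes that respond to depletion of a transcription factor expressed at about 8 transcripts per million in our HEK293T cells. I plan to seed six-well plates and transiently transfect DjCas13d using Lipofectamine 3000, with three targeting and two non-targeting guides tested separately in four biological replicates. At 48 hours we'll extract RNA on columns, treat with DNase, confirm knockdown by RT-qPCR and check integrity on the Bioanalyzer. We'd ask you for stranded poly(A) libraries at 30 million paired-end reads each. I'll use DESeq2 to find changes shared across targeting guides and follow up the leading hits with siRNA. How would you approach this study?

I would start by asking what could change across all three targeting guides even if this factor regulated nothing. The main candidate is collateral RNA cleavage by activated Cas13. Non-targeting guides leave the enzyme largely inactive, so they would not control for it, and agreement between targeting guides would not exclude it. However, collateral damage tends to increase with target abundance, and 8 transcripts per million is low, roughly a few copies per cell. DjCas13d is also a comparatively low-collateral enzyme, though labs report mixed results on how much bystander damage it causes with abundant targets. The Bioanalyzer would catch only gross degradation, but your siRNA follow-up provides an independent test through a different mechanism. I therefore see no strong case for changing nucleases or adding spike-ins.

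Other sources of false hits seem covered. Lipid exposure, plasmid burden and Cas13 expression are shared with the non-targeting controls, while sequence-specific off-target effects are unlikely to recur across three separate guides. DNase treatment limits DNA contamination, and poly(A) selection suits the messenger RNAs you want to measure.

Next I consider what might hide a real response. Untransfected cells dilute the signal, but HEK293T cells usually transfect efficiently, and your RT-qPCR measures knockdown in the same mixed population we would sequence. The target is abundant enough for qPCR, and 30 million read pairs should give it very roughly a couple of hundred counts in controls, depending on transcript length. A long-lived protein could persist after its RNA falls, so a short hit list would not prove that the factor does little. Still, 48 hours is a reasonable compromise between protein turnover and accumulating secondary effects, and you are seeking responsive genes without claiming they are direct targets.

I would go ahead as planned. I am fairly confident that the risk of collateral cleavage dominating the results is low, and that shared changes confirmed by siRNA will reflect depletion of your factor.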